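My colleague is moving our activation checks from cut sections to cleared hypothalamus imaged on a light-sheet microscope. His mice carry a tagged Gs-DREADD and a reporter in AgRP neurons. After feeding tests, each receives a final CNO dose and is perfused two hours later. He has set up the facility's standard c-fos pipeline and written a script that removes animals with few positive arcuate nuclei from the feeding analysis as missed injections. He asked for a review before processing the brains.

Make phosphorylated CREB (pCREB) the main stain and delete the exclusion rule. In AgRP neurons, a Gs-DREADD can phosphorylate CREB and promote feeding for days without detectably increasing c-fos. The standard pipeline suits Gq activation, which gives the reverse staining pattern. Imaging the whole nucleus cannot recover a protein that was not induced, so the script could discard correctly injected, responding mice.

I would revise the work as follows.

1. Judge targeting by immunostaining the receptor's tag. Native fluorescence can be invisible at functional expression levels.
2. Confirm that pCREB staining survives clearing and reaches the arcuate. Use separate mice fasted for 20 hours, with conventional sections as a reference.
3. Keep experimental mice fed, since fasting itself raises pCREB. Let earlier feeding effects subside, inject 1 mg/kg CNO intraperitoneally early in the light phase, and perfuse at two hours.
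4. Process saline-injected receptor mice and CNO-injected reporter-only mice alongside them.
5. Segment reporter cells and output one number per animal: 100 × pCREB-positive reporter cells / total reporter cells.
6. Run a pilot on this microscope to obtain the pCREB difference Δ and between-mouse standard deviation σ. Use about 16(σ/Δ)² + 1 animals per group for 80% power at two-sided α = 0.05.
7. Retain c-fos as a secondary channel, with Gq-DREADD tissue as its positive control. Call it unchanged only if the confidence interval for the difference fits inside a margin chosen beforehand.
8. Seek independent confirmation in other animals. Expect hypothalamic Agrp mRNA to rise two- to threefold at two hours, with little movement in Npy. Track intake for 72 hours after 1 μg intracerebroventricular CNO.

The evidence for this staining pattern is slim and does not rule out c-fos at other times or expression levels. Imaging both markers in the pilot will show how his own construct behaves.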